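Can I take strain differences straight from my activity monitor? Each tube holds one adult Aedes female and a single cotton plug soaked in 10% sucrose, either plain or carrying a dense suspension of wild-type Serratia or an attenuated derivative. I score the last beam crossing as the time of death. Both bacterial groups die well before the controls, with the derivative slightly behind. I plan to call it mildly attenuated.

That label could badly understate the attenuation. With only suspension to drink, deaths reflect water restriction as well as infection. Clean water may add a few days with a wild type but well over a week with a weakened strain. Your controls miss this because their sucrose supplies clean water.

Rerun with a separate sterile water wick in every tube, controls included, alongside matched tubes without one. For each treatment, subtract median survival without water from that with water, and report both conditions. Evidence for those sizes is limited, so rely on your own comparison.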